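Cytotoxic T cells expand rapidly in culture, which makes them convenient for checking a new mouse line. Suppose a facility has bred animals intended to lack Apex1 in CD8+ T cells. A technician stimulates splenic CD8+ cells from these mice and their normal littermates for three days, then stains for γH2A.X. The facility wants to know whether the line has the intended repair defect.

Most people would first look for brighter mutant cells, and might reject a good line. Healthy dividing T cells already stain intensely. Apex1 loss leaves abasic sites uncut and reduces cycling, so staining can fall while damage builds. Provisionally expect the littermates' cells to be brighter. Judge repair by measuring abasic sites with an aldehyde-reactive probe and apoptosis with annexin V, expecting both to rise. This prediction is extrapolated from CD4+ cells in mice, and laboratories disagree, so test it by comparing the genotypes at matched division numbers.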